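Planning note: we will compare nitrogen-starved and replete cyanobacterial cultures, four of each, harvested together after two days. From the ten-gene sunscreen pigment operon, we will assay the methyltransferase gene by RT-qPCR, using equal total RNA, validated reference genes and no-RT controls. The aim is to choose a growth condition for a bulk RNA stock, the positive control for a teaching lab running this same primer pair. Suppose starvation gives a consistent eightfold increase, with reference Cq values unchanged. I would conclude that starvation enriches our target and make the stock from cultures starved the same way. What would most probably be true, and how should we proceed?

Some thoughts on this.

Nitrogen starvation does more than regulate this operon, since it also slows growth and reduces ribosome content. With equal total RNA loaded, a transcript could rise simply because ribosomal RNA has fallen. Your unchanged reference Cq values argue against that explaining an eightfold increase, and more target per microgram is what you want from the stock anyway.

Could the template be something other than the intended message? Genomic DNA is covered by the no-RT controls, assuming they are clean. Random priming copies both RNA strands, so an overlapping antisense transcript could contribute, and one amplicon cannot show that all ten genes are induced. Those points would matter for a claim about pigment production. Your students, however, only need RNA that yields this amplicon with these primers, and either strand would serve under the same assay.

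Starved cyanobacteria can also accumulate glycogen and other polysaccharides that carry through extraction and inhibit enzymes. That would tend to delay the references, as would serious RNA degradation, and they have not moved. Total RNA yield per flask may be lower, but your four starved cultures will already tell you how much volume to grow. Harvesting everything together makes time of day an unlikely explanation.

None of these concerns undermines your narrow conclusion. I am confident that the starved preparations would contain about eight times more amplifiable target per unit of RNA, putting them roughly three cycles earlier. Go ahead and make the stock from cultures starved the same way, using the extraction and reverse transcription procedure you tested.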